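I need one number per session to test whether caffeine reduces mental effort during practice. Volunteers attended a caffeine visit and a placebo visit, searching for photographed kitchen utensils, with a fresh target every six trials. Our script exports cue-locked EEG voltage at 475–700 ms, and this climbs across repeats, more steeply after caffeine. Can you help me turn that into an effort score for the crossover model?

A quick analysis would conclude that caffeine makes effort build up, possibly reversing the meaning of your data. With photographs, the usual late positive component window can contain a negative slow wave, and voltage climbs as it fades.

Collapse over visits and repeats, inspect Fz, Cz and Pz, and map 475–700 ms. If a sustained frontocentral negativity appears, model the signed Cz mean for later presentations minus the first. Higher scores mean more shrinkage. Measure the N2 (200–250 ms) and N400 (350–450 ms) separately. The link to effort is tentative, so compare your scores with reaction times.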